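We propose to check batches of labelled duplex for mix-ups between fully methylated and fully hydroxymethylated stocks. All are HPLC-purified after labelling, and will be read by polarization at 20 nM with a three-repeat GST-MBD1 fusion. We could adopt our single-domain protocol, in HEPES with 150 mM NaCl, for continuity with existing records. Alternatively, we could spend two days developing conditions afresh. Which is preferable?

Free dye would ordinarily be my concern in comparing batches, but purification after labelling deals with that. I am more troubled by carrying conditions from a protein with one binding module to a protein with three. Added modules can tighten binding to everything of the right charge, probably by pooling weak electrostatic contacts, so a buffer that once allowed discrimination may no longer do so.

Your two stocks have the same backbone. If the fusion holds both, a hydroxymethylated batch will give high polarization and be passed as methylated, which is exactly the mistake you hope to catch.

Please take the two days. Tandem MBD1 can show virtually no methylation preference at 150 mM NaCl. For your pair, begin with 300 mM NaCl and 0.5 µM reader. Should you also need to detect hemimethylated batches, begin with 400 mM and 1.5 µM. Findings elsewhere are inconsistent, so verify this on authentic standards, titrating to several micromolar protein from 150 to at least 400 mM salt. Adopt conditions where the affinities differ widely and the methylated standard can still approach saturation.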